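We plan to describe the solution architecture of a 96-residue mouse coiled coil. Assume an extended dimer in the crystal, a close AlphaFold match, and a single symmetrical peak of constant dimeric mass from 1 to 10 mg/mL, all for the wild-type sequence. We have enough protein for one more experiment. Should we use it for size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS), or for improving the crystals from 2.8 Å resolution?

Most people would worry that the dimer exists only in the crystal, but your constant solution mass disposes of that.

My concern is that nothing in your set of checks is sure to object if the fold is wrong. Methods open to a common failure tend to confirm one another whether or not they are right. Water microbiologists can get negatives from two different Salmonella broths despite having live cells, possibly because both broths are too harsh for stressed bacteria.

For you, the vulnerable step is the selection of a helix packing. Crystallisation and prediction can both arrive at one that solution does not favour, probably because the alternatives are almost equally stable, and weighing the particle cannot expose the error. Better crystals might simply sharpen a picture that is twice too long.

Choose SEC-SAXS, because everything you describe is also compatible with two chains folded back into a short four-helix bundle. Read the maximum length from the distance distribution, P(r). Obtain the cross-sectional radius, Rc, from the linear part of ln[qI(q)] against q², where the slope is −Rc²/2, keeping qRc below about 1.3. Your extended model predicts roughly 145 Å and 8–9 Å, whereas hairpins would give about half the length and 10–14 Å. Add any missing residues, fit both candidates to the whole curve, and report the one that also matches those dimensions.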